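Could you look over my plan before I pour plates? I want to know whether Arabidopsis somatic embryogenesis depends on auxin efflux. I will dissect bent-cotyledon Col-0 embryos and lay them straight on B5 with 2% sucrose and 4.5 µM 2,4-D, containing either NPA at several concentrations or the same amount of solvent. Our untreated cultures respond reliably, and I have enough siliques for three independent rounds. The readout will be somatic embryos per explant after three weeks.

Your schedule is fine. Starting treatment at dissection is a concern with the biosynthesis inhibitor yucasin, which can kill freshly isolated embryos and so produce a zero that says nothing about embryogenesis. Those experiments need one day on inhibitor-free medium first. You are using NPA, a transport inhibitor that can be applied from dissection, so you have no reason to add that transfer.

Plate directly as you intended. Keep the solvent concentration identical at every dose, and spread embryos from each plant across the treatments so that differences in stage do not favor one group. On day 14, move all explants to half-strength MS with 1% sucrose and no 2,4-D. Count somatic embryos seven days later, noting the growth and condition of the explants as you would in any culture.

Compare each dose with the solvent control from the same round, and treat the rounds as your replicates. If yield falls as the dose rises, you can read that in the ordinary way, as support for a role of auxin efflux.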